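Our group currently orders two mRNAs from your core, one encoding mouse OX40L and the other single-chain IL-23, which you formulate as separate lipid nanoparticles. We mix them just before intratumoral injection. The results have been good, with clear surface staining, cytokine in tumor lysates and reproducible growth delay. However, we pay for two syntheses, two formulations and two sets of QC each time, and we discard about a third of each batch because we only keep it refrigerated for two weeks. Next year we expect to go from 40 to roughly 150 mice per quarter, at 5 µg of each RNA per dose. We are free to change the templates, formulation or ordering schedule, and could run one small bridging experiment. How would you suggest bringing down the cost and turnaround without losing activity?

I'd keep both templates, co-encapsulate the RNAs at 1:1 by mass, and freeze single-use aliquots. That halves formulation and particle QC, removes most of the waste, and preserves the RNAs you know work.

At 150 mice, you need 0.75 mg of each RNA per quarter for each dose in the regimen, so order about 1 mg, or 3 mg for three doses. Synthesize six to twelve months' supply at once, store it at −80°C, and book quarterly formulations. Freeze the particles at −80°C in Tris buffer with about 10% sucrose, and don't refreeze them.

For the bridge, compare your current mixture, fresh co-formulation and frozen co-formulation against vehicle, with six to eight mice each for growth and three for OX40L staining and IL-23 at about 24 hours. That will only detect a substantial loss, so also compare size, encapsulation and cell potency after thawing, repeating at one and three months to establish shelf life. If freezing hurts, formulate smaller fresh batches from banked RNA.

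A single 2A transcript would eliminate one synthesis, but the total RNA mass stays similar, and it fixes the ratio, adds residual amino acids and needs revalidation. I'd consider it only if per-template charges still dominate after bulk ordering. In that case, start with OX40L first, because a type II ligand placed after a secreted cytokine can lose nearly all surface display while secretion looks normal. That's uncertain for this pair, so compare surface staining and activity with your two RNAs in cells before using mice.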